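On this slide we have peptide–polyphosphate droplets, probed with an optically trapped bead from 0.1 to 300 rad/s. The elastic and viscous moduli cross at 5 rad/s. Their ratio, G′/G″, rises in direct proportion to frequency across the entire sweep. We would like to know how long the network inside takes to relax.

Can we simply invert the crossing frequency? That goes wrong when a second, faster mode carries more than about a quarter of the slow mode's viscosity and pulls the estimate toward its own time. But two such modes would make G′/(ωG″) fall as frequency rises. Here, G′/G″ is proportional to ω throughout, so that quantity is constant, which is the signature of a single Maxwell mode. The ordinary reading is therefore right. We take one over 5 rad/s and report a relaxation time of 0.2 seconds.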